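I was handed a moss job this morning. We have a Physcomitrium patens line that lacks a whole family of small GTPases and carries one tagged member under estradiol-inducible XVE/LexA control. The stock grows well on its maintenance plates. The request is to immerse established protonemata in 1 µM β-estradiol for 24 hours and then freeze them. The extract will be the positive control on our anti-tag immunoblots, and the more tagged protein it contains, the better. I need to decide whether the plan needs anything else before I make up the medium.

I will induce at 1 µM as requested, with a matched solvent-only sample alongside it.

An inducible copy in a family knockout does make me pause over the dose. If I were asking which developmental processes need the least activity, one high dose would tell me little, and even tenfold steps could miss the answer. Rescue can run its whole course below 1 nM, with a doubling separating one growth form from the next. For that job I would crowd the doses between 0.02 and 1 nM and keep 1 µM as a check on the plateau.

But this tissue is going into a tube as a blot control. I only need plenty of protein, so there is no transition to locate. Some lines need about 1 µM for maximal induction, and if ours levels off sooner, the extra estradiol does not spoil the control. Altered growth from overexpression would not spoil it either.

I will immerse for 24 hours, blot the tissue dry, freeze it, and check for an induced band of the expected size.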